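A yeast geneticist would naturally assume that repairing a strain's broken BUD4 gene merely makes division easier to film. Yet in strain W303, a mutation that cures a division defect can fall short once BUD4 is repaired. For unknown reasons, the full cure depends on the background.

Biochemists similarly assume that protein made in bacteria starts free of phosphate. Some already carries it, probably from the host, which inflates the apparent work of a phosphate-adding enzyme. In both fields, the starting material supplies part of the result.

**Worked case**

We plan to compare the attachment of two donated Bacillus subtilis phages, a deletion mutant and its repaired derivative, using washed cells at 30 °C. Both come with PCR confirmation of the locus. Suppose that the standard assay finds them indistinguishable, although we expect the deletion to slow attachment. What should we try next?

The comparison takes two inherited backgrounds on trust, and these can cancel an effect as well as supply one. An unnoticed variant could soften the deletion's consequences, much as BUD4 status alters the yeast result. Alternatively, an impaired control could shift the baseline, as the extra phosphate does. Either would make a useful gene seem dispensable. This is only a suspicion in these phages, although herpesvirus partners can differ by upwards of a dozen protein-altering mutations.

Before adding replicates, sequence both assayed lysates from end to end and list their unshared variants. If only the deletion distinguishes them, background differences cannot explain the null result. If the list is longer, repeat the assay with a pair derived from one clone and verified genome-wide.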